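A virulence database screen is meant to tell me which bacterial genomes carry which genes. I read that it can miss *ail* in every *Yersinia enterocolitica* carrier, probably because its reference version is too divergent. So a negative may only mean that the target differs from the detector's template.

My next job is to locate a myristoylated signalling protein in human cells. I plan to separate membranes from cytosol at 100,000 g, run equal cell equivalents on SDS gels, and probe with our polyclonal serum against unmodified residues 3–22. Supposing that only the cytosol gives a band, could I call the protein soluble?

My detector also has a template that differs from its target. The bare peptide is my database entry, and the lipid-bearing protein is the version that could go unrecognised. Since that form is likelier to bind membranes, I might locate an unmodified minority and miss everything else.

Such a serum can barely detect myristoylated protein on a denaturing blot, although Gly2 lies outside the peptide. Only one antiserum supports this, so ours needs testing. I'll probe the fractions with a C-terminal antibody too, and compare both antibodies on dilutions of wild-type and Gly2-to-alanine protein, confirming modification with tritiated myristate. I'll call the protein soluble only if the C-terminal signal agrees.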